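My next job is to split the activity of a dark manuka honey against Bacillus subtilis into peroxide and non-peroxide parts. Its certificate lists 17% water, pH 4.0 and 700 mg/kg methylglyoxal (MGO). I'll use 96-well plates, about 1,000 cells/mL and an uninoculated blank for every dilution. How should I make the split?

The colour is the obvious concern, but the blanks will take care of that.

My instinct is to add catalase and see what disappears, which means trusting one reagent to remove exactly one thing. When two things push an outcome the same way and the reagent weakens both, the named one looks too big. Platelet researchers face this with GsMTx-4, which blocks force-sensitive channels but also dampens an ATP receptor that helps clots grow.

My other contributor is MGO, and catalase can lessen its effect too, for reasons still unsettled. I could overstate peroxide and short-change everything else.

So I'll make artificial honey with 700 mg/kg MGO, and run both honeys at 1–32% w/v, with and without catalase. Low doses mainly stretch the lag, so I'll record 24-hour curves and measure delays against the corresponding broth controls, omitting wells that never grow. If catalase removes P hours from the real honey's delay and R from the imitation's, I'll report between P − R and P hours as peroxide's, noting that this bracket is rough and unvalidated.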